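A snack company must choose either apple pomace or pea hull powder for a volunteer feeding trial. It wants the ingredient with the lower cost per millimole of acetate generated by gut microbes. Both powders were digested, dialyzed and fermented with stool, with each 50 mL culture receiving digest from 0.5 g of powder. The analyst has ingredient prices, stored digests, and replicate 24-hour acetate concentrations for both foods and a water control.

**1. What must the analyst establish before using the prices?**

She needs each culture's acetate concentration at inoculation. Acetate from a powder can remain after extensive dialysis, and subtracting a water control leaves it counted as microbial output. The powder that brings in more could then look like the better bargain, however closely its replicates agree.

**2. How does she obtain a cost she can defend?**

She reruns both foods alongside water taken through digestion and dialysis. She samples every vessel immediately on inoculation, centrifuges without delay, and freezes the supernatants. Further samples at 5, 10, 16 and 24 hours show whether acetate rises and later falls.

After comparing each food's baseline with the control's, she calculates:

Net effect = [food at 24 h − food at 0 h] − [control at 24 h − control at 0 h].

Multiplying this effect in mM by 0.050 L and dividing by 0.5 g gives millimoles per gram. Price per gram divided by that yield gives cost per millimole. If half of an endpoint excess was present from the outset, the true cost is double the apparent one. A zero or negative effect gives no meaningful cost.

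To verify the baselines, she assays each uninoculated digest, multiplies by its share of the culture volume, and adds the acetate contributed by medium and stool. Her report includes baselines and replicate uncertainty, and explains that the yields reflect production minus consumption.

**3. What can she recommend if a rerun is impossible?**

She can make a provisional choice using baselines reconstructed from the stored digests by that same calculation. Newly prepared digests are a less dependable substitute. Carryover is too poorly documented to assume a fixed percentage, although endpoint differences will serve if her measurements show it is negligible. With no baseline information, she can report only final concentrations, noting that they may include acetate from the powders and cannot identify the cheaper source of microbial acetate.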